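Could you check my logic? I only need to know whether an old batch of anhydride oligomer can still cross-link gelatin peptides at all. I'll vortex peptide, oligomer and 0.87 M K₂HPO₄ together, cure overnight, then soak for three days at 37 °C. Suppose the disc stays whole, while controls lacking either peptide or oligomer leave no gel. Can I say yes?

Most people would ask whether the gelatin had merely set on cooling, but such a gel would melt in your warm soak.

More interesting is that a concentrated stock enters while a setting reaction begins. Anything it throws out of solution can be trapped before it redissolves. Strong phosphate does precipitate these peptides, probably by salting out, and unless that clears before the oligomer arrives, gels come out weak and uneven.

That may well happen to yours. To mislead you, though, it would have to affect your question, and you aren't asking about stiffness. Patchiness might make a working oligomer look poor, but a precipitate that redissolves can't hold a disc together through three days of soaking.

Run it as written. If the disc survives and neither control does, conclude that the batch can still cross-link the peptides.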